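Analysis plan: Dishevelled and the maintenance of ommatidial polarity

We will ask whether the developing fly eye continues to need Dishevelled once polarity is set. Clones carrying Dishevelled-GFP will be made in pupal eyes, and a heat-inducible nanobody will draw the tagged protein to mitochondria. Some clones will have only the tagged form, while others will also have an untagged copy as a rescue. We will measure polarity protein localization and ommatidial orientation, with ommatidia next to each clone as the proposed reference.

The rescue and the reference will be validated before orientation is analyzed. In the pupal wing, trapping tagged Dishevelled sends Prickle into the cytoplasm despite untagged protein, and the effect enters untargeted cells distally. We suspect that abrupt removal weakens complexes that depend on many contacts, and that liberated Prickle passes the disturbance on by unsettling Dishevelled in its own cell. If the eye responds similarly, our planned comparisons could conceal a real requirement.

Induction. We will express the nanobody directly from a heat-shock promoter for two hours at 38°C, since longer shocks kill pupae, and verify that junctional GFP has cleared.

Sampling. Eyes will be fixed at the end of the shock and one hour afterward, with further animals reared for orientation scoring. In wings, Prickle regains membranes within an hour of Dishevelled cleavage, while Flamingo needs that hour to lose polarity. Null clones cannot replace the first sample, as wing nulls lack the release.

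Staining. Prickle, Flamingo and Diego will be examined at both times in both clone types. Unshocked animals, shocked animals without nanobody, and shocked animals with nanobody but no GFP target will be processed in parallel.

Measurement. Cytoplasmic intensity will be read in a circle of one set diameter that excludes membranes, within clones and cell by cell away from them. Equatorial, polar, anterior and posterior sides will be kept apart, and like cell types compared. Each position will contribute one mean per eye.

Decisions. If any partner moves in clones with the untagged copy, that genotype will no longer count as a rescue. We may then try a higher untagged dose, accepting it only if it passes the same test. If changes cross the clone border, orientation will be compared with ommatidia beyond the affected zone or, where too few remain, with separate shocked animals.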